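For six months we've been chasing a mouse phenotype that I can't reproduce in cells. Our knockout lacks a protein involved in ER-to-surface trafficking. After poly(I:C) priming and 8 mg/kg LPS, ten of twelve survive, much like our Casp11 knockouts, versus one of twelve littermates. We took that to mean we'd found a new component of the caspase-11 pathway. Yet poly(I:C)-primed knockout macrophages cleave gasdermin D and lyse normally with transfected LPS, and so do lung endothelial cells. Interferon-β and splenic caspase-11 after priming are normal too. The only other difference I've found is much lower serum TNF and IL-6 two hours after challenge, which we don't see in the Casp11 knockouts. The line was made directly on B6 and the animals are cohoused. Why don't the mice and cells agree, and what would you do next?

I suspect your knockout has a TLR4 defect, most likely too little receptor reaching the cell surface. Your cell assays bypass TLR4, because poly(I:C) does the priming and transfection delivers the LPS. In mice given 8 mg/kg, death can require both TLR4 and caspase-11 even after poly(I:C), so losing either pathway can protect. Low early TNF and IL-6, which the Casp11 knockouts don't share, is the main clue. There is also precedent, since TLR4 needs gp96 and PRAT4A to leave the ER.

First, give unprimed knockout and littermate macrophages ultrapure LPS at 0.1 to 100 ng/mL without transfection, and measure TNF and IL-6 at four to six hours. Keep the low doses, because high ones can hide a partial defect. Include Tlr4 knockout cells, with Pam3CSK4 and CpG to test other TLRs. Alongside, stain fresh peritoneal macrophages for surface TLR4/MD-2 and CD14, and check IκBα degradation at 15 to 30 minutes. Stain unstimulated cells, since LPS changes antibody binding and internalizes the receptor.

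Low surface TLR4 with normal total protein would support a trafficking defect, and Endo H sensitivity would indicate ER retention. If TLR4 is normal but CD14 is low, higher LPS doses should largely restore TNF. If signaling and cytokine mRNA are normal but release is low, look at secretion, although normal interferon-β makes a general block unlikely. Confirm whichever you find by re-expressing your protein.

Should the macrophages be entirely normal, turn to LPS handling in the animal, which transfection also bypasses. Measure plasma LBP, soluble CD14 and LPS clearance, and use reciprocal marrow chimeras to locate the responsible compartment.

The decisive mouse experiment is to compare Tlr4 knockouts with double knockouts after poly(I:C), at the lowest LPS dose that reliably brings the Tlr4 knockouts to endpoint while Casp11 knockouts keep an advantage. Pilot around 25 mg/kg in PBS, since the threshold may shift with colony and lot. Follow beyond 48 hours, because losing TLR4 still delays death, and size groups for partial rescue, as perhaps only a quarter of Casp11 knockouts will survive. If your deletion adds no protection, TLR4 likely explains the phenotype. I would stop calling it a caspase-11 component for now, but your survival result stands, and you may have found a regulator of TLR4 trafficking.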